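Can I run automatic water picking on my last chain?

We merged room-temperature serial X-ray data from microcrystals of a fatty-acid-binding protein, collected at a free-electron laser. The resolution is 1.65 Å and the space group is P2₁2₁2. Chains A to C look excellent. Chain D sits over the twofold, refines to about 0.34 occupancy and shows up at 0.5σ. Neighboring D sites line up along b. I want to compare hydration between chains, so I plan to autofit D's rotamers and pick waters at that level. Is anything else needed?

Automatic fitting would probably put some waters into side-chain density from D's symmetry mate, and some side chains into the mate's waters. Both molecules occupy that region at one-third strength. Serial data average over unit cells just as rotation data do, so no threshold will untangle them.

First make sure that twinning, misassigned symmetry or weak superlattice reflections are not responsible. Then work in an artificial cell three times as long.

Check that D, its mate and an empty site can follow each other along b without collisions, and that the same space group still reproduces the ordered chains. Duplicate A to C at shifts of one and two old b lengths. Enter D only once, where it misses its mates, and make everything fully occupied. Transform the merged reflections to (h, 3k, l) in REINDEX. Completeness will drop to a third.

Now comes the part that makes it work: assign free-R flags to the entire new reflection list, observed or not, leaving old assignments alone. REFMAC5 then uses calculated structure factors for the absent 2mFo−DFc terms, and D appears on its own. View it near 1.5σ.

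In Coot, fix D and one set of A to C, adding waters and ions. Before each refinement, replace the translated sets with fresh copies of the edited one, and use NCS restraints. Scrutinize geometry and rotamers every time, because you have gained no observations. Whatever you build will look convincing, and whatever you omit will look weak. The difference map retains the old repeat, so let hydrogen bonds and contacts decide which copy owns a peak.

When finished, fold the model into the real cell and remove duplicates. Leave A to C at 1.0 and give D and its solvent 0.33. Run REFMAC5 once on the original data and deposit the result, with a description of the disorder and the supercell coordinates and map coefficients as supplements.

Support for this method is slim and confined to threefold cells near 1.6 Å, so check the final R-free and difference map before interpreting hydration.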